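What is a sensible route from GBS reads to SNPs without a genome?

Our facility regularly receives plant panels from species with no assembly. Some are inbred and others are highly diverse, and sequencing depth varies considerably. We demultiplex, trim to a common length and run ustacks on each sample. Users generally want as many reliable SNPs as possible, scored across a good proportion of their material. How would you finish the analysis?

Two choices matter most: how you merge samples, and whether you remove duplicate alleles from the resulting reference.

Most people merge with cstacks, but it sometimes loses the bulk of the shared tags and gives no error. Well-covered tags are most at risk, so more sequencing is no cure. Use ustacks a second time instead.

Start by collecting all the per-sample consensus sequences under unique headers that identify their samples. Write them into one FASTQ, assigning the same high quality to every base. Run ustacks on this pool with `-m 1`, since each entry already summarises a locus. Here `-M` controls differences between samples, so try 1 for uniform inbreeders and `-M 2 -N 4` for diverse panels. Use the headers to tally distinct samples per cluster, and apply a presence cutoff such as 50%.

Next comes the second choice. Run all-versus-all blastn on what remains, and keep a single member of each group sharing at least 98% identity. Otherwise, a heterozygote's reads can sort onto two allelic references, both appear invariant, and the SNP goes uncalled.

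Only then align the trimmed reads using Bowtie 2 and call variants using GATK. Demand around eight reads per genotype to recognise heterozygotes. Where mates were concatenated for the reference, exclude SNPs beside the junction because of indel artifacts.

The supporting evidence is narrow and predates current software, so benchmark against your own cstacks version at equivalent settings. Nearly all its shared tags should be recovered, and where it works well the improvement will be small. Plot shared tags against subsampled read number and look for a rise followed by a plateau. Suspect leftover allelic copies if easing the presence cutoff reduces SNPs. Explore adjacent mismatch and identity thresholds, going stricter when excessive heterozygosity or within-tag genotype conflicts suggest fused paralogs or homoeologs. Also screen for repeats if the libraries were made without methylation-sensitive enzymes.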